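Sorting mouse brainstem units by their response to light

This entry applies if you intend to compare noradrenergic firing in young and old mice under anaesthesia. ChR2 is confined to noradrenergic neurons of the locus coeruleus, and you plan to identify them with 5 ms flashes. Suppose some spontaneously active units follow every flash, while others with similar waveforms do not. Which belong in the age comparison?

Calling the unresponsive units opsin-negative risks discarding noradrenergic cells. In rat locus coeruleus, some opsin-expressing neurons respond too slowly for brief flashes. Treat longer-pulse identification as untested in mice.

Try 1 s, 20 mW, 445 nm pulses, keep units firing above baseline, then test locking at 5–100 ms. Results differ between labs, so check in slices that long pulses excite labelled cells and spare unlabelled neighbours, as expected with direct activation. Compare ages using the locked units, and report slow responders alongside them as candidates, with their required pulse lengths.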